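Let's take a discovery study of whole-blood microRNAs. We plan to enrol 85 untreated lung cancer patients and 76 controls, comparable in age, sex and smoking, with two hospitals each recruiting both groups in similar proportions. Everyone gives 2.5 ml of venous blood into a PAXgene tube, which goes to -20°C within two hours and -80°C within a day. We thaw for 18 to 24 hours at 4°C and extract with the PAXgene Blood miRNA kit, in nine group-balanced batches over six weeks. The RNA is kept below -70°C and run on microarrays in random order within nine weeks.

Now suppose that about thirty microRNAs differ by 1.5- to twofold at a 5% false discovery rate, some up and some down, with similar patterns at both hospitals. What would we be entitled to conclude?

The obvious reading is that these microRNAs really differ in whole blood between people with untreated lung cancer and comparable controls. Before accepting it, we should ask whether one group's RNA could have been more degraded, less pure or less well recovered, since handling can produce changes of this size.

For that to explain our result, handling would have to track diagnosis, and we have given it little opportunity. PAXgene reagent lyses cells and stabilises RNA at the draw, so up to two hours before freezing is of little consequence. Both groups follow the same freezing and thawing schedule, and nine weeks below -70°C is a short time for purified RNA. Extraction yield and purity may vary between batches, but all nine are balanced, so a poor batch affects patients and controls alike. Random array order does the same for drift in measurement. Each hospital recruits both groups in similar proportions, and the pattern appears at both, so a local collection habit cannot account for it either.

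What remains is variation from tube to tube, unrelated to diagnosis. That adds noise and might cost us a few weak signals, but with 85 and 76 participants it would not be expected to generate thirty consistent differences of 1.5- to twofold.

The obvious reading therefore holds. We can conclude that about thirty whole-blood microRNAs are associated with lung cancer in this population, some raised and some lowered, accepting that roughly one or two may be false discoveries. Because we measured whole blood, the finding describes mainly blood cells, in their proportions or their expression, and makes no claim about tumour origin. We have what a discovery study is meant to deliver: a credible list of candidates to take into an independent cohort.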